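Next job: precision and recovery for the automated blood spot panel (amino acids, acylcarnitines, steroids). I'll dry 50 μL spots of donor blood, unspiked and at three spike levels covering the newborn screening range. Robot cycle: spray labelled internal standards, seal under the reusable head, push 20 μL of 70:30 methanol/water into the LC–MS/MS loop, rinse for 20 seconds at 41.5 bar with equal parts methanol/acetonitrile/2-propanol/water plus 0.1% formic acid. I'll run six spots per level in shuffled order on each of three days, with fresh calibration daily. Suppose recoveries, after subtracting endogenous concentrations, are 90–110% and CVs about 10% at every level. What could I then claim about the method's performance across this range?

The head seals a fixed area of each spot, and solvent passing through carries analytes and sprayed standards into the loop. Their response ratios correct for variation in transfer and ionization. Recovery then measures how closely the whole calibrated procedure returns the amount added, while the CV measures its scatter. Because the standards are sprayed on rather than dried within the blood, this is apparent recovery and doesn't imply complete extraction.

Every spot shares the head and tubing, so could residue from a high spot be inflating the next result? The pressurized 20-second rinse uses a solvent mixture suited to both polar amino acids and the greasier steroids and long-chain acylcarnitines. The design also gives carryover a chance to show itself. In shuffled order, low spots sometimes follow high ones and sometimes follow other low ones, so appreciable residue would widen the scatter and distort recovery mainly at the bottom of the range. With CVs of about 10% throughout and recoveries of 90–110% even at the lowest spike, any carryover is too small to change my assessment over these concentrations.

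I could therefore claim that, for the analytes tested in 50 μL spots of this donor blood, the automated method measures added concentrations with bias within about ±10% at all three spike levels, and with imprecision of about 10% from the endogenous level to the highest spike. That rests on 18 spots per level over three independently calibrated days, and it sits within the usual bioanalytical limits of 15% for bias and CV. I'll tabulate recovery and within-day and between-day CVs for each analyte and level, and report the method as acceptably accurate and precise across the tested newborn screening range.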